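A bead-release assay is meant to reveal which regulators free an enzyme from its target. The stalled pair is captured and washed, but washing probably also removes ADP from the enzyme's pocket. Added ATP then releases the enzyme without help, so the regulators seem dispensable. More generally, a complex can emerge from purification looking whole, yet lack the loosely retained ingredient on which the experiment turns.

**Worked case**

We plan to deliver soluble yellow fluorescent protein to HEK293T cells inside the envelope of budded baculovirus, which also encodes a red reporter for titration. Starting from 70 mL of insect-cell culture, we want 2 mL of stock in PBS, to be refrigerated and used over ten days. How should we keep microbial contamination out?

Whatever cleaning step we choose is the counterpart of the bead wash. The genome-bearing particle may survive it, as the protein pair does, while the yellow cargo escapes like ADP. Titration would pass the stock, and we would underrate the virus as a protein carrier. ADP can be restored by soaking the beads, but our cargo is packaged in the insect cell, so its loss must be prevented.

The step to avoid is filtration after concentration. It can severely depress protein delivery at almost unchanged titre, probably because the loose envelope is sheared. Filter only the clarified, dilute supernatant, using 0.45 µm PVDF. Pellet it in sterile tubes at 80,000 × g for 90 minutes, gently resuspend in a total of 2 mL of ice-cold sterile PBS, and aliquot aseptically. Culture a sample for contaminants, and approve further handling only if it preserves yellow fluorescence in recipient cells at matched, non-saturating doses.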